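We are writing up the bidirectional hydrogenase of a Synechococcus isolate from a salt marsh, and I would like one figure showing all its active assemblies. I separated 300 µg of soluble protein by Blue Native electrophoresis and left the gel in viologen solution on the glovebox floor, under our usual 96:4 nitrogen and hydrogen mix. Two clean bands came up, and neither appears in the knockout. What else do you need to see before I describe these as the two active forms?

I need to see that gel repeated under pure hydrogen. Your glovebox provides only about 30 µM dissolved H2, which can leave even a dominant complex unstained. Seal a fresh gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at a safely vented station, and keep it under that gas. Photograph without opening until no further bands emerge, and build your figure from that. This effect rests on one enzyme, so check yours against a glovebox duplicate with identical load, dye and staining time.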